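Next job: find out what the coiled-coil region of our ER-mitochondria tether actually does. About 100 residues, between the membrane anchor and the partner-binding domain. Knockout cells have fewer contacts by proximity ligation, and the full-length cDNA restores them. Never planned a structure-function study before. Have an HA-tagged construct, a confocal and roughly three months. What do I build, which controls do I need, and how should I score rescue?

I'd build four variants to ask whether the coil supplies length or something sequence-specific: a full deletion, two half deletions, and a replacement with an unrelated coiled coil of matching length and oligomeric state. Choose boundaries from an AlphaFold model, delete in multiples of seven residues to preserve the register, and leave the anchor's flanking residues intact.

Express them in the knockout near endogenous levels, ideally as lentiviral pools, because excess tether can force contacts. Include empty vector, full length, a binding-domain deletion and parental cells. Check abundance by HA blot, targeting by confocal and partner binding by co-IP.

Keep your proximity ligation assay, provided neither antibody recognises the tether, and include single-antibody controls. Count puncta per mitochondrial area, blinded, in 30 to 50 cells with comparable HA signal. Run three independent experiments, do statistics on their means, and set empty vector to 0% and full length to 100%.

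If the deletion fails but the replacement rescues, the coil is probably a spacer or oligomerisation element. If only one half rescues, look there for a binding site. If everything rescues, the coil may still set gap width, which needs electron microscopy. If you later test rigidity with Gly-Ser, try about 5, 50 and 100 residues and judge by the best, since a flexible chain and a helix of equal residue count differ in reach.

Allow a month for cloning and lines, six weeks for scoring and the remainder for repeats. Order the replacement as a synthetic fragment now.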